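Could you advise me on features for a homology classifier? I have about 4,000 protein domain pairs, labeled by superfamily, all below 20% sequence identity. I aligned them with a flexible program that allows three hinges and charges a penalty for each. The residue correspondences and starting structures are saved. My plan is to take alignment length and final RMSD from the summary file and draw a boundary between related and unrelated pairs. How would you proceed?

Unrelated proteins contain many similar short fragments. Once an aligner moves those fragments independently, decoy RMSDs drop sharply and overlap more with those of homologs. Three penalized hinges still permit this, so replace the summary RMSD before drawing your boundary.

First, retain the N correspondences and fetch their Cα coordinates from your starting structures. Center both sets on their matched atoms to get aᵢ and bᵢ.

Next, use the Kabsch algorithm to find one proper rotation R for the entire match, and evaluate √(Σ‖aᵢ − Rbᵢ‖²/N). Allow no trimming, as the large residuals reveal mismatched architecture.

Then train the boundary RMSD − mN = t, calling pairs below it homologous. Select m and t to maximize decoy rejection at your target sensitivity.

I cannot say how much you will gain. Measure it by comparing both RMSD versions at equal sensitivity on unseen superfamilies, with difficult decoys counted separately. Review homologs with large hinge movements by eye, and regard separation within a shared fold as unproven.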